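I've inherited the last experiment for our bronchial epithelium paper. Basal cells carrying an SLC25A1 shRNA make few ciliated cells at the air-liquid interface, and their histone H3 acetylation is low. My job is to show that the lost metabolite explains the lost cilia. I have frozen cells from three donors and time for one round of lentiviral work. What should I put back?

Acetate plus ACSS2 tempts me, but in these cells it will probably cost more cilia, even though ACSS2 raises total acetyl-CoA. The citrate-ACLY supply may be a separate pool, though that is unproven.

So I'll put back citrate. Basal cells barely express its importer, SLC13A5, so I'll express that, culture with and without citrate, and confirm that intracellular citrate rises. At three weeks I'll score ciliated area, expecting partial recovery only with citrate. ACSS2 gets its own arm, asking whether the source matters. Failure there wouldn't exclude acetyl-CoA.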